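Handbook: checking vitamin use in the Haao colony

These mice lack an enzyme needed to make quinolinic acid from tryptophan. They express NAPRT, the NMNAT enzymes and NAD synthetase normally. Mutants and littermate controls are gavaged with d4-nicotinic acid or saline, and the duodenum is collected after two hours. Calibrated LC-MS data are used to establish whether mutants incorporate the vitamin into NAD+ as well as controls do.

Ring labels can miss the response when NAD synthetase is blocked and BST1 exchanges the base of nicotinic acid riboside for unlabeled nicotinamide. This colony's route from nicotinic acid is complete, so count labeled NAD+ as usual.

1. Correct for natural abundance, so that native isotopes are not counted as tracer.
2. Sum labeled NAD+ per milligram. Expect mostly M+3, since redox cycling strips one deuterium.
3. Compare that amount between genotypes, with a confidence interval. It measures incorporation directly because this pathway keeps the ring.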